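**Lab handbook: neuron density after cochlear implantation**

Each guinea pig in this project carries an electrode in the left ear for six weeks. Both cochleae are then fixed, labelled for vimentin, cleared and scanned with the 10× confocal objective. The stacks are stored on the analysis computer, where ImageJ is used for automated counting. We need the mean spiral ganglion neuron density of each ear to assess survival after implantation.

1. Open the ITCN plug-in and confirm that it offers a threshold field. This matters most, because the official ImageJ download reportedly lacks one and operates at 0.0. Expect about 60% too many neurons from it, even with the correct cell size.
2. Use the UC Santa Barbara version at threshold 0.1, since this comes close to manual counting. Start from a 17 µm diameter and an 8.5 pixel minimum distance, adapted to your pixel size.
3. Trace Rosenthal's canal in about five mid-modiolar sections per region. Skip those shadowed by the electrode, because shadows hide cells.
4. Compute 10,000 × count / area in µm², so that canals of different sizes can be compared.
5. Multiply results obtained at 0.0 by 0.63 if they cannot be rerun. This roughly corrects a whole-cochlea mean, but is unreliable for single sections and must never be used on counts made at 0.1.
6. Have matching areas from all turns hand-counted blind, because 0.63 has little validation. Prefer your own factor, the manual total divided by the automated total.
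7. Log the download source, threshold and correction, so that others can compare their densities with ours.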